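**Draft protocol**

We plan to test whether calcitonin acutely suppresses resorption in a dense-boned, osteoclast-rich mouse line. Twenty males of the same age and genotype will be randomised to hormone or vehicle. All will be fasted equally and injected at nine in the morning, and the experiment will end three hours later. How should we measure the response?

**Comments**

Feeding and daily rhythms affect resorption, but your shared schedule takes care of both.

A whole-body marker can mislead when one group has more of the cells producing it. That is probably why dense-boned mutants with barely functional osteoclasts can exceed normal mice in serum CTX, a collagen breakdown fragment. This requires groups that differ in bone surface or cell abundance. Yours are drawn at random from one genotype, and three hours is too short to build a different skeleton. The usual serum assay is appropriate.

1. Take a small blood sample before injection.
2. Sample again at three hours.
3. Measure CTX, keeping each mouse's samples on one plate.
4. Compare the changes, reading a greater fall with calcitonin as suppressed resorption.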